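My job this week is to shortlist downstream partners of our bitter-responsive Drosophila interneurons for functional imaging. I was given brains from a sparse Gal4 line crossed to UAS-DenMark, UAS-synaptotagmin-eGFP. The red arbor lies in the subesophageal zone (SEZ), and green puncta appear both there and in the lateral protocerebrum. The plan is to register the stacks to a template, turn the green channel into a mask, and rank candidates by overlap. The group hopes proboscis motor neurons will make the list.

The ranking assumes that everything in the mask is our neurons' output. This reporter can stain the SEZ green with unrelated drivers, so motor neuron dendrites there could rank highly by overlapping background. Averaging brains would preserve the error, since every fly carries the reporter, and a sparse driver does not prevent it. I need to validate the mask first.

1. Above all, I will cross the same stock to flies without Gal4, then stain and image the progeny beside experimental brains with identical settings. A control lacking primary antibody cannot reveal unwanted GFP expression.
2. I will look at any unrelated drivers we have crossed to this stock and treat a recurring SEZ pattern as suspect.
3. I will map our cells separately with a membrane marker, ideally in single-cell clones, and check that puncta follow their branches in single optical sections. Projections can superimpose unrelated fibers.
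4. I will admit only signal that follows those branches and is absent from, or clearly exceeds, the same location in controls. Variation among controls will set the threshold, in the protocerebrum too. Erasing the whole SEZ could discard real terminals.
5. If doubt remains, I will use tagged Bruchpilot-short with its own driverless control.

Meanwhile, I will hand over a provisional list of protocerebral candidates. My note will say that the labeling suggests SEZ input and protocerebral output, and that SEZ puncta were seen but left uninterpreted because of possible reporter staining. If the controls reproduce them, the figure legend will call them background, and the motor neurons will remain unproven partners rather than excluded ones.

The artifact rests on a qualitative observation, and its cause and size are unknown. If our controls are blank in the SEZ, I can drop this concern and rank the local candidates too.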